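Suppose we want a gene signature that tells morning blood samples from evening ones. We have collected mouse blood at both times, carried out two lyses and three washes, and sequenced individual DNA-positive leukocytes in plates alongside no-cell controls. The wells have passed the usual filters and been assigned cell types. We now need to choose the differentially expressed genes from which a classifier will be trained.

The right model follows from what enters a well. The gate requires a nucleus, so a leukocyte can qualify either alone or with a small, anucleate red cell. Both combinations yield enough genes to pass filtering. Neither step therefore makes passengers rare, and they may be present in about two wells in five.

Let the leukocyte contribute L transcripts and its passengers contribute R, mostly globin. The globin fraction is approximately f = R/(L + R). A leukocyte gene with x transcripts then has the share x/(L + R), which equals (1 − f) times its true share. When f is one half, its expected counts per million halve, and weak genes drop out more often. If carryover differs between collections, an unadjusted classifier can learn preparation quality as though it were time of day.

We therefore estimate f as globin counts over total counts. Because passengers supply the globin genes together, we also calculate S, the mean of log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt.

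Cells arrive whole, so histograms of S and of each gene may show a near-zero peak and separate higher peaks. Free RNA would instead give a fairly uniform background extending to no-cell controls. Depth and scaling shift the peaks, so we cut at the observed valleys, retaining continuous S if none appear. Maturity also affects R, and tiers have not been confirmed as cell counts, so we code them as categories.

The leukocyte is still present, so we keep wells with clear identity and sufficient non-globin depth. Within each cell type, we test expression against collection time plus tier, allowing for animal.

Finally, this argument does not establish how much adjustment helps. We tabulate tiers by animal, plate and time, verify that clusters do not mirror them, and train on genes whose effects persist in globin-free wells.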